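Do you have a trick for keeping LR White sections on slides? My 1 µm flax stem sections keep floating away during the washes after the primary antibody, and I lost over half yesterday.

Use adhesive slides and bake the sections on, since poor bonding to the glass is the likeliest cause. Place each section on a drop of clean water on a Superfrost Plus or silane-coated slide, let it flatten and dry at 50 to 55°C, and leave it there for another hour or two. For heat-sensitive epitopes, use 37 to 40°C overnight.

A few other changes help:

- Keep the sections flat and trim away excess resin, because buffer creeps under wrinkles. A larger water drop gives them longer to spread.
- Ring them with a PAP pen and wash with the slide horizontal, adding and removing drops at the edge. Three to five changes of five minutes are enough, without shaking.
- Omit Tween or Triton if you use it. Labelling happens at the resin surface, so you don't need to permeabilise.
- If your primary goes on overnight, try one to two hours at room temperature to shorten the soak.

Before spending more antibody, take spare sections through a buffer-only run. If flat sections still lift, try a fresh box of slides, as coatings deteriorate, or switch to chrome alum gelatin. As a fallback, label the sections floating on drops, transferring them with a wire loop, and mount them at the end.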